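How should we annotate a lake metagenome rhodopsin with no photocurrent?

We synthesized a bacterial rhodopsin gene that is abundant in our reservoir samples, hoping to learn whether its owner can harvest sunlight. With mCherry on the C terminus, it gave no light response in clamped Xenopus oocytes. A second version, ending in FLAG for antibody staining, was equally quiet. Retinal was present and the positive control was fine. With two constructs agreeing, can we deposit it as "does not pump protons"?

Accepted answer: That annotation could write off a real light harvester, because your two constructs share a possible cause of failure. Each has something attached directly to the C terminus. In a sensitive rhodopsin, a tiny epitope can suppress current just as a fluorescent protein can.

Before depositing a negative, you need both an untagged clone and a redesigned fusion. For the first, put the stop codon back at its natural position. Don't rely on that alone, as a foreign pump may reach the oocyte surface too poorly to measure.

For the second, begin with a leader comprising amino acids 1–105 of the rat gastric H+/K+-ATPase β-subunit. Follow it with the first ten amino acids of Coccomyxa rhodopsin and then your protein, with any predicted targeting peptide removed. Next, place the Kir2.1 Golgi trafficking signal ahead of eYFP, and finish with the Kir2.1 endoplasmic reticulum export signal. Whether the intervening signal helps by spacing, trafficking or both is unknown, and the evidence is largely confined to one diatom pump, so treat this as a first design to test.

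Run old and new constructs with your positive control in the same oocyte batches. Use roughly 30 ng of cRNA per cell, incubate at 16°C with 1 µM all-trans-retinal for two to three days, and illuminate at potentials from −120 to +30 mV. Recovery after tag removal alone points to the tags. More surface signal and more current with the leader point to delivery.

If a response appears, exchange sodium for N-methyl-D-glucamine and chloride for aspartate, then vary bath pH from about 5.6 to 8.8. An outward proton pump tolerates the exchanges and slows at low pH or negative potentials without reversing. Should it reverse, suspect a channel and verify the clone, including the conserved arginine in helix III.

If no version responds, leave the function open and assay untagged protein another way, for example by following light-driven pH changes in an E. coli suspension.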